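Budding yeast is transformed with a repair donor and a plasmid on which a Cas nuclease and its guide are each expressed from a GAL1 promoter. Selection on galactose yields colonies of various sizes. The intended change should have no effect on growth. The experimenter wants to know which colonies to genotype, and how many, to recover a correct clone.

Taking the biggest colonies would understate how well editing worked and might miss every correct clone. Selection demands only the marker. Two GAL1 copies can recombine, probably deleting editing machinery while leaving that marker. Such cells grow freely, whereas those with intact plasmids bear the costs of nuclease expression and repair. It follows that small colonies are likelier to be edited, even for a neutral change.

So plate sparsely, allow four to five days at 30°C, and pick small, isolated colonies. Test eight to twelve by PCR from outside the donor arms to estimate the edited fraction p. All of n further picks fail with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), rounded up. Sequence clean positives, remove the plasmid, and check growth against the parent.

The argument requires the repeat. With one GAL1 promoter, sizes also vary but are not known to predict editing. Support comes from a few related vectors, so genotype some large colonies too when yours is untested.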